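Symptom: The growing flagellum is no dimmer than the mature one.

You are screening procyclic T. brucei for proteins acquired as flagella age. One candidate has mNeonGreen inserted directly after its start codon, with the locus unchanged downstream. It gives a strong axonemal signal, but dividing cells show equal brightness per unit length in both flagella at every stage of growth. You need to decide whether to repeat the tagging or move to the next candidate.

**Likely cause:** The protein is probably added while the axoneme is being built, and nothing here points to a fault.

**What to rule out:** A missing age difference is a known concern with conventional C-terminal tagging. That approach can make a late component look early, possibly through loss of the native 3′ untranslated region or obstruction of contacts at that end of the protein. Your insertion follows the start codon, so both the C terminus and the 3′ untranslated region are intact, and this explanation does not apply. Slow fluorophore maturation does not explain the result either, because it would dim the new flagellum.

**Action:** Score the line as usual. Choose cells with one nucleus and two kinetoplasts, correct for background, and take the ratio of posterior to anterior flagellar intensity per unit length. If it stays around one across new flagellum lengths, record that the N-terminal fusion is incorporated during assembly. Name the construct in your records, as you would for any tag, since any fusion can affect a protein. Then continue to the next candidate.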